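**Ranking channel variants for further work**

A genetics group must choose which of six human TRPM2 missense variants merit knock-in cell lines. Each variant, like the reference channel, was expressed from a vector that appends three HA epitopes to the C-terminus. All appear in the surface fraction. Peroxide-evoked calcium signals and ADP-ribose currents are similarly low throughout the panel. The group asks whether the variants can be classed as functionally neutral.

Classifying variants requires a working reference. Three C-terminal HA copies leave human TRPM2 at the surface but remove nearly all its peroxide response and much of its ADP-ribose current. Damaging and harmless variants can therefore look alike.

Rebuild the reference and every variant with one HA copy followed directly by a stop codon, which largely recovers channel activity. Since equivalence to wild type is not established, check the new reference against untagged and mock controls. Then repeat both assays and rank the variants by their departure from that reference, using only the new measurements.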